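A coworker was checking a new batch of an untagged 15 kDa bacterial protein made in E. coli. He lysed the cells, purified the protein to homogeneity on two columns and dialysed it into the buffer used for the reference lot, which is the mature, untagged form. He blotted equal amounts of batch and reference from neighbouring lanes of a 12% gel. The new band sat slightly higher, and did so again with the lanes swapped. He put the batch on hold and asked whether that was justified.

A band's position reflects both the protein and the material loaded with it. This matters when a small protein in whole-cell lysate is compared with a pure standard, because the lysate can slow it and make identical molecules appear different. In that situation, the proper reference is standard mixed into a matched lysate lacking the target.

His batch, however, had been purified and dialysed into the reference buffer. Neither lane contained lysate, and the protein loads were equal. Direct comparison was therefore the right test, and adding lysate to the reference would only introduce a mismatch between the samples. Swapping the lanes also made uneven running across the gel an unlikely explanation.

The hold is justified. He should treat the repeatable offset as a sign that the two proteins may really differ, for example through incomplete processing of the new batch or degradation of the old one. The blot cannot say which, so the ordinary next step is to measure both intact masses and compare them with the mass expected for the mature protein.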